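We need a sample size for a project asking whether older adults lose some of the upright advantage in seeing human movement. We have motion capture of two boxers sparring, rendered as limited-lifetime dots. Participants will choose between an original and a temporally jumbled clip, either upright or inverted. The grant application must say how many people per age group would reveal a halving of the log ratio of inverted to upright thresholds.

Sample size follows from the baseline ratio, which follows from the stimulus. A joint recorded at x(t) is displayed at x(t + d). If a limb's joints share d, their relative lags vanish and the limb moves naturally. Both alternatives then plausibly look human and suffer similarly from inversion. Expect a ratio near one, leaving no advantage for age to halve, however many people you recruit.

The offsets must therefore differ within limbs. Show three three-joint limbs per boxer, without the head. For strength k and duration S, about 1.5 seconds, draw three offsets between −kS/2 and +kS/2. Reuse them in every limb, one per joint, in a fresh random order. Thresholds for k at 75 percent correct should now be about twice as high inverted as upright.

The baseline log ratio is thus about ln 2, and halving it gives Δ ≈ 0.35. For 80 percent power at a two-sided 5 percent level, each group needs n ≈ 16σ²/Δ². Pilot your display to check the baseline and estimate σ, the between-person standard deviation of log ratios.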